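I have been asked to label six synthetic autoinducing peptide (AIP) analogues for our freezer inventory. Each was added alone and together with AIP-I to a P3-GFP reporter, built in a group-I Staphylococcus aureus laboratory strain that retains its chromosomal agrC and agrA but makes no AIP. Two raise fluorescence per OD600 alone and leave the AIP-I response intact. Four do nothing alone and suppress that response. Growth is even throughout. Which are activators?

Can I take those two increases at face value? I would hesitate if AgrC and AgrA had been transplanted into Bacillus subtilis. There, a native inhibitor such as AIP-III can give roughly 70% of the AIP-I response, and basal AgrA activity can squeeze the window to about twofold, so neither direction nor size need carry over. But these readings come from S. aureus itself, and no change of host is involved. I will enter two activators and four inhibitors, note the tested concentration, and send the inventory back.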